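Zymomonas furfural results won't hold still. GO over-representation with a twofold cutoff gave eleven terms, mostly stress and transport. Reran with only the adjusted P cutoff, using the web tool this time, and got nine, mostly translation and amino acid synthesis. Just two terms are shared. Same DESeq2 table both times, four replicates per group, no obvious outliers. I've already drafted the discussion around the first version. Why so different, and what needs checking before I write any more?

The likeliest cause is the cutoff. A twofold filter selects strong responders, typically stress genes and transporters. These tend to swing widely under many conditions, while many essential and metabolic genes keep to a narrow range, so a larger change need not be more important or more specific to furfural. With four replicates, adjusted P alone admits many modest shifts, and ribosomal and biosynthetic genes often move modestly together when growth slows. The longer list also dilutes the stress terms, so both results may be right.

However, you changed the tool as well, which makes the background the next suspect. Web tools often default to the whole genome, favouring well-expressed functions such as translation. Supply only the genes that received an adjusted P value in DESeq2. Third comes annotation, since Zymomonas GO coverage differs between sources and unrecognised locus tags can be dropped. Check the strain and how many genes mapped, and confirm that both tools used the same multiple-testing correction.

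The quickest test is to put both lists through your original tool with identical background, annotation and Benjamini-Hochberg correction. If the difference persists, the cutoff explains it. If the lists now agree, look to the web tool's settings. Compare the genes behind the terms as well, because related GO terms can have different names and nearly identical members.

For the paper, I'd run fgsea on all tested genes ranked by Wald statistic, with set sizes of about 10 to 300, which removes the cutoff decision. Keep over-representation as support, analysing up and down genes separately and reporting both thresholds. If GO coverage is thin, use KEGG pathways. Plot the fold changes for the four disputed categories, and check whether any term rests on one operon.

Hold the discussion until those runs are done, which should take an afternoon. If stress and transport survive with the correct background, most of your draft stands as an account of the largest responses. Add a paragraph on translation and amino acid synthesis if they survive too. Should they be down, compare growth rates before calling that specific to furfural.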